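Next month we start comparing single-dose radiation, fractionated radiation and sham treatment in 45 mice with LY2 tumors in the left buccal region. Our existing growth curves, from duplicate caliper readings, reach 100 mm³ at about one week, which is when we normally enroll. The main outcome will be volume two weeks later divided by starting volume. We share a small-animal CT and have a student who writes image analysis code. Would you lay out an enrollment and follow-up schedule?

A mouse cheek can give a caliper volume of 100 mm³ while holding almost no tumor. The young tumor grows within muscle, which gets measured along with it, however often you repeat the reading. Calipers also tend to underestimate large cheek tumors, so your ratio would be squeezed from both ends. Build the schedule around the scanner.

Before implantation, have your student automate a left-right comparison, because tumor blends into other soft tissue on CT and people outline it differently. The code should locate teeth and bone by thresholding, use them to straighten the head, and register the head to a mirrored copy. It then subtracts the healthy right side, filters the map of excess thickness, and adds up the volume, adjusting for voxels stretched or shrunk in registration. The comparison holds only while tumors stay on one side.

Next, find the detection floors by measuring coded tumor-free cheeks with CT and calipers. This local check matters, since experience with the approach is limited and CT's repeatability is better established than its accuracy.

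From the first week, acquire scans without contrast at 0.2 mm voxels, five mice at once if they fit. Look at every overlay. Take several animals off the bed, replace them and scan again to estimate error.

Enroll when imaged volumes clear the CT floor and are well above that error. Pick this size anew, and expect that it may arrive later than your usual week. List the mice by scanned volume and randomly distribute each block of three among the treatments. This is the step that most protects your comparison.

Continue imaging, and divide the two-week CT volume by the enrollment CT volume. If you also use calipers, chart the difference between methods against size across all sessions.

Should you lose scanner access before enrollment, allocate randomly on a predetermined day and replace the ratio with final absolute volume, read without knowledge of group or prior values.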